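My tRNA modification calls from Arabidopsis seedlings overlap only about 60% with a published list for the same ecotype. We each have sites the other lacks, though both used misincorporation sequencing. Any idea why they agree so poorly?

Most likely the two pipelines detect and call sites differently, and 60% overlap between independent studies isn't alarming. Coverage and mismatch cutoffs alone can move many weak sites on or off a list.

First check that you are naming sites the same way. Introns, variable loops, collapsed isodecoders and the inclusion of chloroplast and mitochondrial tRNAs all create apparent disagreements. Convert both lists to standard tRNA numbering and compare only positions with at least 100 reads in both.

Next comes library chemistry. Reverse transcriptases and buffers differ in whether a modification produces a mismatch, a stop or nothing. Disagreement concentrated in particular modification types points here, and counting stops may recover some sites. Seedling age and growth conditions could contribute, but I'd consider those last.

The quickest test is to run their raw reads through your pipeline and plot mismatch rates against yours. If agreement jumps, it was the analysis. If strong differences remain while your replicates agree, suspect chemistry or biology. Both datasets should show m1A58 and the strong G26 sites.

Without their reads, look up their unique sites in your own pileups for signal just below threshold. Treat shared sites as your confident set, and confirm any important others by demethylase treatment or a mutant.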